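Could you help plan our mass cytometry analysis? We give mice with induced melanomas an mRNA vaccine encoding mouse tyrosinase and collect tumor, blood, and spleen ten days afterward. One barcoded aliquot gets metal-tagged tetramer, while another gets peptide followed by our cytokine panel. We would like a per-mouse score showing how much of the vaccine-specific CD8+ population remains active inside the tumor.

Keep detection and function as separate outputs. A metal-tagged tetramer still needs stable receptor binding, which recently primed, self-reactive cells in tumors may lack. Strong stimulation can coax IFN-γ from those same cells, so a cytokine-over-tetramer score could rise as their condition worsens.

First, perfuse before collecting tumors. Stimulate with roughly 1 µg/mL peptide for five hours, introducing brefeldin A at hour one, and retain cells with dim CD3 or CD8.

Next, display both background-corrected frequencies for every mouse. Compute relative detection as tetramer frequency divided by IFN-γ frequency. Tumor values beneath one, alongside blood values around one, suggest that tetramer is missing infiltrating cells. Put spleen through the tumor digestion to check for processing damage.

Then assess activity directly. Titrate peptide in tenfold steps, verify a plateau, and scale each curve to its top dose. Weaker midrange responses indicate lower avidity. Within IFN-γ-positive events, compare IFN-γ signal, TNF-α, and CD107a against spleen.

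Evidence for this gap is limited, so establish its direction and size on your platform. Neither count is a complete census.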